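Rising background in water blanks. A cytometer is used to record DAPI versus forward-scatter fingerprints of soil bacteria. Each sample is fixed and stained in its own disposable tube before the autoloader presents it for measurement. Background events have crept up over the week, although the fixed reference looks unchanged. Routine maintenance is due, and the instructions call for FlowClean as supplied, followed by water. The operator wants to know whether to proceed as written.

Use the cleaner as supplied. Its strength becomes a concern when an automated sampler fixes and stains successive samples in shared chambers washed between measurements. There, neat or 10% FlowClean can distort fingerprints despite two water rinses, probably because residue acts on cells during incubation, so a 1% wash is preferred. Your cells incubate in disposable tubes that never meet the cleaner, and the job is routine maintenance, which that dilution does not replace. Run the normal cycle, rinse as directed, and check a water blank before resuming work.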